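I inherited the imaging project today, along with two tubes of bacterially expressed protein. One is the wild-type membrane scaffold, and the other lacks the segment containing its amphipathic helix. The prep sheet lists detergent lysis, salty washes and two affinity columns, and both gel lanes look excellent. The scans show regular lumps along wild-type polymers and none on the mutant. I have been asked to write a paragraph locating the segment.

My first impulse is to call the lumps the missing segment. But that segment binds lipid, and it was surrounded by broken bacterial membranes at lysis. Would anything have reliably cleaned it? Salt wouldn't break hydrophobic contacts, the detergent may have left some lipid behind, and the columns would retain whatever the protein held. Bound lipid would give me the same spacing and the same bare mutant.

So I need chemistry on both tubes. I'll extract them and a buffer blank with chloroform and methanol, then request mass spectrometry for bacterial phospholipids and our detergent. Phosphorus in the washed organic layer will give me lipid per complex, with a spike for recovery and standards for the detection limit.

If that is positive, I'll wash fresh protein on the resin with CHAPS, remove the detergent, and recheck lipid content and assembly. Then I'll see whether the lumps disappear and whether added lipid restores them.

If it is convincingly negative, and tip-corrected volumes stay near 1.2 nm³ per kDa of segment, I'll favor protein. For now, my paragraph can only say that the lumps depend on the segment.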